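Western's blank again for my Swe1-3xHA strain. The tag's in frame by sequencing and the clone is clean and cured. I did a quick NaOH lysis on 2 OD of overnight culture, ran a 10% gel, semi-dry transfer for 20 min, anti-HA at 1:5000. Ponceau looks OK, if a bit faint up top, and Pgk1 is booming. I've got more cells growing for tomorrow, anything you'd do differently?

I'd harvest in log phase, at an OD600 of about 0.6 to 0.8. Swe1 is scarce and cell cycle regulated, peaking around S/G2, so an overnight culture will have very little. Pgk1 is abundant enough to look great regardless.

Transfer is the next suspect, given the faint upper Ponceau. Tagged Swe1 is around 100 kDa, and phosphorylation spreads it upwards. Use an 8% gel and wet transfer at 100 V for 90 minutes in the cold, with 10% methanol. If you only have semi-dry, try 45 to 60 minutes if your system allows it. Coomassie staining the gel afterwards will show what stayed behind.

Take 5 OD of cells and process them immediately, ideally with TCA and bead beating to limit degradation. Load about 0.5 to 1 OD per lane, and use anti-HA at 1:1000 overnight at 4°C with a sensitive substrate.

Include an untagged strain and any known HA-tagged lysate. If that positive control is blank too, replace the antibody or detection reagents, and check that the secondary matches. It's also worth treating half your culture with 200 mM hydroxyurea for two hours, because Swe1 accumulates and gives you your best chance of a band. If only the positive control shows up, concentrate Swe1 by anti-HA immunoprecipitation from about 50 OD.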